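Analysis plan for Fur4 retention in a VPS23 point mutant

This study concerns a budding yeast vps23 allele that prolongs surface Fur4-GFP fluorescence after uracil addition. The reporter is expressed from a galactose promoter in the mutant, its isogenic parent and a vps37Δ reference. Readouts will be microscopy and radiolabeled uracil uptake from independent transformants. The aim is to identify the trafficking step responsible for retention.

Recycling will be estimated only from cultures free of cycloheximide, because a conventional drug chase can abolish Fur4 return and conceal a sorting defect. Synthesis will be limited by 20 minutes of glucose repression after 90 minutes of induction. Following 60 minutes of carbon starvation, cells will receive glucose, and recovery at 3, 10, 30 and 60 minutes will be calculated as 100 × uptake / pre-starvation uptake and checked against images. The positive control will be vps37Δ. Parallel aliquots with 0.1 mg/ml cycloheximide will test the block, which cannot be assumed for this allele.

If the block holds, unstarved cells will receive either cycloheximide or 40 µg/ml uracil for two hours. Internalization rates will come from slopes of log percentage uptake against time in cycloheximide. A reduced rate will indicate impaired internalization. A parental rate with delayed clearance in uracil will indicate increased recycling, without excluding a slight internalization defect.

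Since the triggers differ, supporting checks will be normal surface ubiquitination and no added 5-fluorouracil sensitivity when the allele is combined with vps37Δ.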